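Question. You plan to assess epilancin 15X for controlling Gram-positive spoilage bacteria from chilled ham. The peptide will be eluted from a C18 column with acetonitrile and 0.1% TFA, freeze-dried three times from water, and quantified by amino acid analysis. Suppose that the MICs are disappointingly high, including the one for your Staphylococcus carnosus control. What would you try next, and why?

Model answer. Weak activity against even the control points to something common to all the tests, such as the reliance on evaporation to clean up a charged molecule. Evaporation removes a free volatile acid, but the portion that has formed a salt stays until another ion replaces it. Adding water and drying again supplies no replacement.

This peptide is therefore still paired with trifluoroacetate. Epilancin 15X is known to appear much weaker in that state, even when the trifluoroacetate is too dilute to affect bacteria. That is an observation without an established explanation, and accurate quantification does not cure it. A useful preservative might be abandoned on these numbers.

I would next convert the peptide to its chloride. I would dissolve it in 2 mM HCl, freeze it and lyophilize it to dryness at least three times, avoiding much stronger acid because it can damage dehydroamino acids. Only afterwards would I dissolve it in water, quantify it afresh and repeat the MICs, looking for a control value near 0.16 µM in brain-heart infusion after 18 hours at 37 °C.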